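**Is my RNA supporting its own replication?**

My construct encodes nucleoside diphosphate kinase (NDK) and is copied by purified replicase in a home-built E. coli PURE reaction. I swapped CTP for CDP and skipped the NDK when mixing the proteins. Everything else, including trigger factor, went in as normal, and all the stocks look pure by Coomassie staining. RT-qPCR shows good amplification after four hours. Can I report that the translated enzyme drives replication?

**Best answer:** Reporting that now could credit your gene with work done by host NDK. An impurity invisible by Coomassie can provide enough enzyme to convert your CDP.

Remake the reaction without trigger factor. It isn't required for translation, and it can hold on to substantial NDK activity after cleanup that works for other proteins. Why is unknown, and the evidence is from one lab, so test your stocks before and after cleaning.

Incubate each at twice its working concentration with 2.5 mM ADP and 1.25 mM CTP for two hours at 37°C, in 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. Measure ATP fluorometrically. Include a no-CTP control, since myokinase produces ATP from ADP alone.

Affinity-purify the tagged proteins you keep twice, with stringent washes, and give the ribosomes two salt and detergent washes (0.33 M KCl, 1% Triton X-100) followed by buffer exchange. You will likely sacrifice some yield, possibly even a quantifiable gel band. Make your claim once amplification clearly depends on an intact NDK message.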